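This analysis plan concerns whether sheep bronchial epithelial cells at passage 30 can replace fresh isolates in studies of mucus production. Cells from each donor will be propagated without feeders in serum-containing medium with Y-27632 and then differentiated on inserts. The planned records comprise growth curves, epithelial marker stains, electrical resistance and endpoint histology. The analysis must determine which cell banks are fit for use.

Banks are conventionally grown in ambient oxygen and accepted on growth and markers, which could approve unusable cells. Pig airway cells expanded that way pass such checks, yet their late-passage layers almost always collapse, whatever the differentiation oxygen. Expansion at 2% O₂ can prevent this. That evidence is narrow and does not cover sheep, so expansion oxygen will be our primary comparison.

Each isolate will be split immediately between 2% and 21% O₂. At passage 30, both arms will be seeded at 200,000 cells/cm² and differentiated at ambient oxygen with Y-27632. Additional inserts will omit the inhibitor.

The primary outcome will be resistance 21 days after airlift, calculated as (sample ohms − blank ohms) × membrane area. Inserts will be averaged within each donor and condition, and arms compared within donors. Detached inserts will remain in the analysis as failures, because excluding them would hide the effect.

Acceptance will require continued attachment, sustained resistance and separate evidence of cilia and mucins. Initial confluence will carry no weight.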